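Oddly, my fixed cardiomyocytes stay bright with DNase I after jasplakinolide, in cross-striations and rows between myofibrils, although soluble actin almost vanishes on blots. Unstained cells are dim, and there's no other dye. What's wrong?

Most likely, the jasplakinolide worked and much of your staining isn't reporting free monomer. Soluble G-actin should look fairly diffuse, so your pattern suggests probe bound to structures.

- DNase I also binds filament pointed ends and mitochondria, which would explain both stripes near the M-line and rows between myofibrils. Neither jasplakinolide nor blocking will remove that.
- The dye may be sticking, since some fluorophores bind mitochondria and myofibrils nonspecifically. Try a different, more hydrophilic conjugate, block with 3% BSA, titrate down from about 0.3 µM and wash longer.
- Fixation may have lost the monomer, leaving mostly background. Use 4% methanol-free formaldehyde for 15 minutes before any detergent, then 0.1% Triton for five minutes.

The most direct test is to wash out the monomer. Extract live sister cells, with and without jasplakinolide, for three to five minutes with 1% Triton and 10 µM unlabeled phalloidin in an EGTA-containing relaxing buffer. Wash once, fix, then stain and image alongside cells fixed first. For each region, divide extracted by fixed-first intensity after background subtraction. A value near one means little of the signal is soluble actin. This is approximate, because extraction may leave some monomer or remove other binding sites.

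To check the dye, stain with and without a 50-fold excess of unlabeled DNase I, alongside an irrelevant protein carrying the same dye. A pattern that resists competition and appears with the control protein implicates the dye. Signal that competes away reflects DNase I binding, though not necessarily to monomer. Counterstaining separate samples for alpha-actinin and TOM20 will locate the stripes and rows.

If the pattern persists, try labeled vitamin D-binding protein for imaging, and rely on your fractionation for quantification, checking that the actin lost from the supernatant appears in the pellet.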